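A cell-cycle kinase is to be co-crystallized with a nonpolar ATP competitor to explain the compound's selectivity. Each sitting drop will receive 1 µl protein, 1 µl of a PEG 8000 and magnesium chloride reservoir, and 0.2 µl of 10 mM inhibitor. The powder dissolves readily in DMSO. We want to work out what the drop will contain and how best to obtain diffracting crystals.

Concentration scales as added volume over total volume, here 0.2/2.2. Thus 0.9 mM inhibitor must stay dissolved in salty liquid containing only 9% DMSO. Anything above its solubility can precipitate and prevent crystals. Reducing inhibitor threatens occupancy, so the variable to change is the solvent, ideally to one forming micelles after dilution. Keep those volumes, but make the 10 mM stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. These proportions are empirical and thinly supported, so check them against parallel DMSO drops.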